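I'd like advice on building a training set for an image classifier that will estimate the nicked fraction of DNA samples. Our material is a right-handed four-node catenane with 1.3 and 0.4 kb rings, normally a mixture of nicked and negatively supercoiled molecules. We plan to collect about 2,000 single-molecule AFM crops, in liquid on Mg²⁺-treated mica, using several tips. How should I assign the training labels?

The label you need describes a physical state, but the picture shows only the pose a molecule takes once stuck down. Attachment can wipe out the usual sign of that state and leave a similar feature with another origin. Labels assigned by eye then carry a systematic error, which a classifier learns faithfully.

An annotator would naturally call bunched crossings supercoils. Yet small supercoiled DNA loses most of its plectonemic crossings on your surface. The bunching probably comes from positive writhe induced by the right-handed link, which a nicked ring accommodates and a negatively supercoiled ring opposes. Your model could agree beautifully with its annotator while reporting less nicking as nicking increased.

In this system, nicked catenanes favour clustered shapes and supercoiled ones favour open shapes, so take your labels from the biochemistry. Purify the supercoiled form, nick both rings in half of it, and verify both stocks on a gel. Image them separately with the same buffer and tips, and label each crop by its tube. Keep taut, bow-tie and untraceable molecules, since discarding merged crossings would remove much of the signal. Include nicked and supercoiled unlinked plasmids in your sessions to monitor surviving writhe. Because the shapes overlap between states, validate the estimated fractions on known mixtures, and recalibrate if you change to Ni²⁺ or another catenane.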